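A desalting tip, dear colleague, can leave you with fewer identified peptides than no cleanup at all. It loses some, but it also passes polymers and detergents into the mass spectrometer, where they probably keep the survivors from ionising.

Likewise, a protease cuts blood plasma less thoroughly than it cuts the same plasma after dialysis has removed the small solutes. Salts may be responsible, though nobody has pinned that down. In both cases, the target's companions weaken the next step. Now to your plan.

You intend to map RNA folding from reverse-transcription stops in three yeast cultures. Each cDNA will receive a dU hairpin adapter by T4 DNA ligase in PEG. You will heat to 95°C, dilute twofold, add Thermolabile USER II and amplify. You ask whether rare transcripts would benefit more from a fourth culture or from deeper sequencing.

Both choices assume that an enzyme works well in the previous reaction's leftovers, which can hinder it in every replicate alike. Your ligated cDNA corresponds to the peptides or plasma protein, and the spent ligation to their companions. Closed hairpins amplify poorly, so rare stops would vanish and deeper sequencing would mostly buy duplicates.

USER II cuts nearly all free adapter in ligation buffer, yet only about a tenth of ligated product in this heated mixture. The reason is unknown. Cleanup raises cleavage to roughly 85% and costs about a tenth of the material.

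Settle this before buying reads. Put the dU in the stem, where it cuts better than in the loop. Purify on a silica column that retains short single strands, elute in 16 µL water, and add 2 µL each of 10× CutSmart and USER II. Digest for 15 minutes at 37°C, and purify again before PCR.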